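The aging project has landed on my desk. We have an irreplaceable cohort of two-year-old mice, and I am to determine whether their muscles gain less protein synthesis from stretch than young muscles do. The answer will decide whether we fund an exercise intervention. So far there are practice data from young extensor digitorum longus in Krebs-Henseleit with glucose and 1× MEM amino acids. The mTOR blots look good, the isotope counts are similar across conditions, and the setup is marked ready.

I can't measure an age-related deficit until young muscles respond. The likely obstacle is the buffer, which can sustain stretch signaling while hiding the synthesis increase. If I carry on, both ages could look flat and we could drop the intervention for the wrong reason. I'll replace it with high-glucose DMEM. Patching the buffer would be guesswork, as nobody has identified the component that matters.

My sequence, starting with young animals, is as follows.

1. I'll set muscles to optimal length, roughly 13.5 mN passive tension, in DMEM (25 mM glucose) at 37 °C, gassed with 95% O₂/5% CO₂.
2. They get 30 minutes of preincubation, with medium exchanged every 30 minutes throughout.
3. I'll stretch intermittently by 15% for 90 minutes, leaving controls at optimal length.
4. For the closing 30 minutes, I'll bring phenylalanine from 0.4 to 2.7 mM, include ³H-phenylalanine at 10 µCi/mL, and reserve some medium.
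5. After three ice-cold PBS rinses, I'll homogenize in 10% trichloroacetic acid. Pellets get at least five washes, then one hour in 0.15 M NaOH at 55 °C.
6. I'll assay protein and count samples and medium. Synthesis equals A/(B × t), with A in cpm per mg protein, B in medium cpm per nmol phenylalanine, and t equal to 0.5 hours.
7. Using separate muscles in DMEM, I'll blot p70S6K Thr389 and 4E-BP1 Ser64 and check that 150 nM rapamycin eliminates their responses, against rapamycin-treated resting controls. Total 4E-BP1 gets reported separately, because a fall inflates the ratio.

The old mice wait until incorporation itself rises in the young ones. That effect and its variance will guide numbers for the age-by-stretch comparison. The underlying evidence is modest and from one lab, so a small response in buffer remains possible, and I'll need to validate the preparation for aged tissue too.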